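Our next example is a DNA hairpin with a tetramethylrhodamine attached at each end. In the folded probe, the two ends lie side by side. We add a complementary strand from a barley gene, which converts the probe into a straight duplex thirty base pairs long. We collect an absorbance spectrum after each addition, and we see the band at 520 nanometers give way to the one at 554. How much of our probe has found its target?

You will recognize 520 nanometers as the signature of two rhodamines stacked face to face. Before equating less stacking with more distance, ask whether the dyes could still touch after the change. Stacking takes freedom to turn as well as closeness. In a stiff protein bundle with very short dye tethers, a small opening may supply that freedom while leaving the dyes within reach, and the band can actually grow. There you would turn to anisotropy to follow separation.

Now look at our product. Thirty base pairs, at 3.4 ångströms each, put the ends about a hundred ångströms apart. No amount of turning lets two dyes touch across that gap. Binding can only destroy the stack, so we read the spectra in the familiar way.

Correct each spectrum for dilution. Take the drop in absorbance at 520 from the free probe, and divide it by the drop at saturating target. That is your bound fraction. Multiply it by total probe concentration, and you have the concentration of duplex.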